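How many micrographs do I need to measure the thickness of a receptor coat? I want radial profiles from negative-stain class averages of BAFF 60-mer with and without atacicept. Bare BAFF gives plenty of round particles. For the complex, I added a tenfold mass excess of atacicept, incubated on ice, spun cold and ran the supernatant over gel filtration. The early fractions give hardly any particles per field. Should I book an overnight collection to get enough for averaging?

Recover your complex before booking more time. It probably went into the pellet, because this pair precipitates almost entirely on ice. The solid redissolves at room temperature into coated particles, whereas the few you are imaging may be unrepresentative.

Mix BAFF at about 3 mg/ml with atacicept at about 30 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl. Check that a chilled drop clears on warming. If so, ice the mixture for an hour, spin briefly at 4°C and dissolve the pellet in room-temperature buffer. Save the supernatant until you have checked it for BAFF.

Run gel filtration with everything at room temperature, including the collector. Confirm both proteins in the early peak by SDS-PAGE, keep it off ice and stain at about 20 µg/ml with 2% uranyl formate.

Recovery is not well characterized, so count particles in a few fields to plan your collection. Apparent coat thickness is (coated diameter − bare diameter) / 2. Expect about (340 − 220) / 2, or 60 Å.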